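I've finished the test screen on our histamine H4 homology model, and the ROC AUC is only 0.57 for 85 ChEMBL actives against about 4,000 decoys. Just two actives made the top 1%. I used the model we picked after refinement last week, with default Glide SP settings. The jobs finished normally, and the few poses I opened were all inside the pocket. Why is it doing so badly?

My best bet is that the pocket conformation doesn't suit most of your actives. Refinement can produce a plausible homology model that screens badly, and poses landing inside the pocket mostly reflect where you put the grid.

First, inspect 15 potent, varied actives for a salt bridge to Asp94 (3.32), then work through these causes, likeliest first.

1. If charged ligands can't reach Asp94, or larger ones clash, suspect the pocket. Check the alignment, the Asp94 and Glu182 (5.46) rotamers, and whether extracellular loop 2 intrudes. Generate 50 to 100 models around several ligands and choose by enrichment, holding back a third of the actives by scaffold for confirmation.

2. If the basic groups are neutral, fix the preparation. Run LigPrep with Epik near pH 7.4 on actives and decoys alike, retain tautomers, and start with both acidic residues charged.

3. If poses look right but bigger decoys win, suspect the benchmark. Many H4 ligands are small, so match decoys on size and charge, and keep actives with binding affinities better than 1 µM.

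Screen the unrefined model and last week's runners-up too, as you may already have a better receptor. Pick runners-up with varied ligand contacts, even a flipped pose or missing salt bridge, since a pocket shaped around an odd pose can still suit other actives. If nothing reaches an AUC around 0.7 with useful early enrichment, switch to an H4 cryo-EM structure from the PDB, checking its activation state, or use a ligand-based pharmacophore.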